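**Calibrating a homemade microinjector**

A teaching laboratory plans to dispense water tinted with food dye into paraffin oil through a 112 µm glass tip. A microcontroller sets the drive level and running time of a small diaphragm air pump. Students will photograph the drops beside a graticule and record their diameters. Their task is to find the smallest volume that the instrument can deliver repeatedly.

The shortest pulse that ejects stably depends on pressure. Weaker pressure requires longer pulses, so turning the pump down roughly doubles the smallest repeatable volume. Full drive gives the minimum, about 25 nL at 10 ms or less.

Begin at full drive and 10 ms, then adjust duration to find the briefest stable pulse. Size replicate round, intact drops from their diameters using V = πd³/6. Repeat at lower drive with the same tip and dye. If full drive gives the smaller stable drop, as expected, use it with that briefest pulse.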